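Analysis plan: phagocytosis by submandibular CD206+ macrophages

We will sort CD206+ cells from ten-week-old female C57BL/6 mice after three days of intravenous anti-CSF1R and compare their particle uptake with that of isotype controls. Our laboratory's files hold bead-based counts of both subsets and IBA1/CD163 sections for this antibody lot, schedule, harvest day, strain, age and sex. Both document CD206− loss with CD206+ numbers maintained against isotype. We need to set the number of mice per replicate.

The existing counts and sections come from our own laboratory under the very conditions proposed. CD206+ survival after anti-CSF1R is inconsistent from lab to lab, so an imported regimen would require budgeting for loss of both subsets and verifying their numbers locally. Our records already supply that verification, and no further pilot is needed.

We will multiply the cells required per assay by 1.5, divide by the recorded CD206+ yield per treated mouse, and round up. That many mice will be pooled for each replicate, and uptake will be compared between treated and isotype pools.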